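When you time a protein's nuclear entry in cultured cells, the result can depend on the cells' supply of an import factor. This happens with the Drosophila clock proteins PER and TIM in S2 cells. In a subline where they enter slowly and incompletely, adding importin α1 brings the first signs of entry forward from about four hours after induction to about two, and makes both proteins distinctly nuclear in most cells by eight hours. Yet extra importin α1 does not change the behavioral period of flies. If you express only PER and TIM and read the lag as the clock's built-in delay, you risk mistaking a property of your culture for circadian timing. The warning sign is entry that takes hours and remains partial in many cells.

PER and TIM need importin α1 to enter the nucleus, both in culture and in pacemaker neurons, and having too little restricts entry. In another subline, entry becomes nearly complete without added importin. Naturally low levels in the first subline are a likely explanation for its lag and poorer entry, although added importin could instead be overriding a regulated step.

Where entry is poor, co-transfect constitutively expressed, full-length importin α1 with inducible PER and TIM. Do not use the form lacking the importin-β-binding domain, which binds TIM more strongly but does not drive import. Workable negative controls are PER alone and PER paired with TIM whose nuclear localization signal is mutated. Both stay cytoplasmic despite the added importin.

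The faster entry is known for one subline, so check yours before comparing variants or interpreting a lag. Transfect wild-type PER and TIM with either importin α1 or an equal amount of empty vector, and blind-score at least 100 cells per condition as nuclear, uniform or cytoplasmic at two, four and eight hours after induction. For other proteins or cell lines with slow, partial entry, run the same comparison with the relevant importin before assuming that its supply is adequate.

If added importin makes entry earlier or more complete, compare your variants both with and without it, and report entry as sensitive to importin dose. If it changes nothing, leave it out.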